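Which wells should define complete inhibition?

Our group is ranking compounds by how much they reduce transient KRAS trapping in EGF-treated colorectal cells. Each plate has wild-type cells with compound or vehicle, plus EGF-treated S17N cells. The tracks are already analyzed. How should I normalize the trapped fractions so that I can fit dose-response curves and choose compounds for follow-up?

Most people would set S17N as complete inhibition, but that can invert the scale. Trapping reflects any slow partner, and inactive S17N clings to SOS1, which after EGF can be trapped roughly twice as much as BRAF. It may exceed even oncogenic KRAS.

Add receptor-inhibited wild-type wells, then calculate percent reduction from the trapped fractions as 100 × (vehicle − compound)/(vehicle − receptor-inhibited). Confirm hits by GTP pull-down. Reports on S17N are inconsistent, so compare both candidate controls on your own plates.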